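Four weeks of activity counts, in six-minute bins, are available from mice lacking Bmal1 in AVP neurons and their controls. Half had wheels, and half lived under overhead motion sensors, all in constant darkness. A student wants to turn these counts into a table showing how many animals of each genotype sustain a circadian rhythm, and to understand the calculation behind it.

Score equal early and late windows separately, keeping the assays apart. This follows from how the counts arise.

Write each count as a baseline plus a repeating signal plus noise. In these mutants, the signal usually stays small but present under motion sensors. On wheels, it mostly vanishes after some 10–20 days.

Fold N bins into K cycles of P bins each. With column means M_h, overall mean M and counts x_i, the chi-square periodogram statistic is

Qp = K × N × Σ(M_h − M)² / Σ(x_i − M)².

It is compared with chi-square on P − 1 degrees of freedom.

If a signal of amplitude A lasts for a fraction f of the record, the folded means retain an amplitude near fA. Early cycles can therefore make the whole record significant after the rhythm has gone. Only a window following the loss has f = 0.

Hence, tabulate days 1–8 and 21–28 for each assay, provided controls pass in both and mutants keep running. Evidence for the fading is limited and varies by laboratory, so confirm it on your actograms.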